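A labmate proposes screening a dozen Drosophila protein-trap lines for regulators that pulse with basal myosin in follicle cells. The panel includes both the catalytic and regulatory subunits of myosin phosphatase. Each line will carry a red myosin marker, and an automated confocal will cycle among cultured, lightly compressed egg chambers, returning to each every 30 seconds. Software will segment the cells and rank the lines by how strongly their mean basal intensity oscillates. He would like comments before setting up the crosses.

Ranking by mean intensity per cell is the standard way to run such a screen, and it would discard two true hits from this panel. Both phosphatase subunits oscillate at the site of myosin accumulation, about a minute after myosin, while their whole-cell basal means remain almost unchanged. The myosin marker pulses clearly in those same means, so the run would appear to have worked.

The main revision is to score every line in a small medial window as well as over the cell.

1. Have the software center each cell on its centroid and average the red channel through time. A reasonable rule to start from is a square inscribed in the half-maximum contour of the strongest medial patch. Inspect some placements by eye.

2. Hold the window constant in the cell's coordinates, and export both channels from it and from the complete basal mask. Check whether changing its size changes the ranking.

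3. Remove the bleaching trend and divide every trace by its own average. Estimate the period from the earliest autocorrelation peak beyond zero lag.

4. For oscillating candidates, record the τ at which corr[myosin(t), candidate(t + τ)] is greatest. A positive value places the candidate after myosin. The phosphatase subunits should follow by about two visits of the microscope, making them useful positive controls.

5. Add a line expressing an inert fluorophore to expose contraction and focus artifacts. For hits, compare the trap's distribution with antibody staining in cells at several stages of a pulse.

6. Export summed intensity for the patch and for the rest of the mask. Annotate a hit as redistributing when the rest loses about as much as the patch gains, and as locally enriched otherwise.

He should set up the crosses, add the window to the pipeline, and mark a line as constant only when it is flat at both scales.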